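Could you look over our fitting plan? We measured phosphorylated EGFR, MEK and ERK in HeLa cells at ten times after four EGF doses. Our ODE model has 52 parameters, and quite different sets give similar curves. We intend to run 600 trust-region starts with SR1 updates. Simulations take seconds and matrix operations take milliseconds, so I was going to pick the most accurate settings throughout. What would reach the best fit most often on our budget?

I would restrict each step to a plane. Exact subproblem solutions usually deliver fewer successes per gradient evaluation, probably because they chase Hessian errors, including SR1's unhelpful negative curvature.

1. Span the plane with the gradient and the least-squares Newton direction. If the Hessian approximation is indefinite, replace the latter with the eigenvector of its most negative eigenvalue.
2. Minimize the quadratic model there, inside the trust radius.
3. Labs disagree on this, so try both solvers on shared starts. Count finishes within two log-likelihood units of the overall best, and divide by total gradient evaluations.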